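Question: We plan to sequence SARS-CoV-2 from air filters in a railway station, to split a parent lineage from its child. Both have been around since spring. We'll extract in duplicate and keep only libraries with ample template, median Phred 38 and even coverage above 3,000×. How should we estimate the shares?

Best answer: Most people would worry about scarce RNA, but your acceptance criteria cover that.

I'd look at how you represent two similar, internally varied components. A fit explains anything you leave out by adjusting what you left in. In KRas binding assays, for instance, ignoring a slow signal, probably from the protein changing state, should inflate a competing nucleotide's fitted binding rate.

With one barcode per lineage, you leave out mutations gained since spring. Where these match the neighbour's, it can gain abundance, and you could name the wrong lineage as dominant. That happens in wastewater despite good depth and tight bootstraps, and I'd suspect it on filters.

Use WEPP to fit haplotypes chosen from a full, current mutation-annotated tree, and sum by lineage last. Check your split on simulated mixtures of real genomes with your filters' coverage, because mixtures of lineage roots would hide the bias.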